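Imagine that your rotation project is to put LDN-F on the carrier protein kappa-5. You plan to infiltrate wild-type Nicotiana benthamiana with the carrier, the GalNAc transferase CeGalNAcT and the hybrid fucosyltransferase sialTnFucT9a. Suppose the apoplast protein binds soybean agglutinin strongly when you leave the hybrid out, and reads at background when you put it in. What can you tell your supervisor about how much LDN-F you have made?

You cannot give an amount yet. The lectin sees exposed GalNAc, and it goes just as quiet when GalNAc is missing as when fucose masks it. In these plants, that hybrid makes limited LDN-F together with substantial fucosylated terminal GlcNAc. We don't know whether the GalNAc never goes on or comes off afterward.

So you have to weigh the glycans. Purify the carrier, release its glycans and label them with anthranilic acid. Take negative-ion MALDI-TOF spectra before and after digestion with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together, which helps separate some structures of equal mass. Treat your control without fucosyltransferase the same way.

Now write down two numbers. With core xylose and fucose, LDN-F sits at m/z 1860. The side product survives digestion at 1657, lighter by 203 Da. If that peak is substantial, you tell your supervisor that you have a mixture.

Your biggest lever is the enzyme. Schistosoma mansoni FucTD or FucTE puts LDN-F on most glycans here, with no detectable side product. Switch to one of them, and confirm it once by these spectra before any functional experiment.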